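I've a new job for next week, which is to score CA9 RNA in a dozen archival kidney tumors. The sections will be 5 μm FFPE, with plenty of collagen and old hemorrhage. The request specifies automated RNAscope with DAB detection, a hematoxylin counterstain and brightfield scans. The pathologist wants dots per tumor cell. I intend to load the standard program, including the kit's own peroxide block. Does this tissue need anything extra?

Collagen and blood make me think of autofluorescence, so let me work out whether that matters. If I were reading fluorescent spots against a bright background, I would want to photobleach in alkaline peroxide. I would then have to be careful about order, because doing that before the probes hybridize makes the staining worse, anecdotally at least. I would hold it until AMP3 was finished and fit it in ahead of HRP and the dyes.

But these slides are being developed with DAB. I will be counting brown deposits in transmitted light, where the tissue's fluorescence contributes nothing, so photobleaching has no job to do.

What about the peroxide already in the program? That is the ordinary block for endogenous peroxidase, and the assay is designed to include it. It is a different treatment from a bath containing sodium hydroxide on a lightbox, and I have no reason to move it.

I'll cut extra sections for the usual positive and negative probes and run the standard program unchanged.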